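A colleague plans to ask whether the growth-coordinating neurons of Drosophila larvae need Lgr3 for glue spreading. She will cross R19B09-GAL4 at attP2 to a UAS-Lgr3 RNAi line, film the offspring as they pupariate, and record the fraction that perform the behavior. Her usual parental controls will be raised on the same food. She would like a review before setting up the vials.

The detail that catches the eye is that R19B09 is an enhancer fragment from Lgr3, the very gene under study. A driver made from a gene's own enhancer can disturb a phenotype with no effector present. Constructs carrying another Lgr3 fragment, R18A01, do exactly that: they impair glue spreading while leaving puparium shape normal. With one of those, a behavioral failure could be wrongly credited to the RNAi, and a real rescue could be hidden. She would then need an overlapping driver that is harmless alone.

Her fragment, however, is R19B09, and at attP2 it leaves glue spreading intact. Coming from the same gene as R18A01 is no reason to replace it, and her parental controls already provide the comparisons she needs.

She can read the experiment in the ordinary way. Less spreading in knockdown animals than in both controls would point to a need for Lgr3 in the targeted cells. Normal spreading would argue against one, provided the knockdown is effective. She should set up the crosses as planned.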